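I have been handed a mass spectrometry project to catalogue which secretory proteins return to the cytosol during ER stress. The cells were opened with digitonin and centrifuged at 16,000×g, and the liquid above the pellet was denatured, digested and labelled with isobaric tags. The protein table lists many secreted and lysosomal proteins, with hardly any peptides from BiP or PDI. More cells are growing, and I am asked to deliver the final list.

These peptides come from everything that stayed suspended, including transport vesicles, whose cargo is released during sample preparation. BiP and PDI mostly remain in the ER, so their scarcity cannot exclude that source. Each intensity therefore gives me only an upper bound on the free protein extracted.

I will clear fresh extract at 100,000×g for 30 minutes at 4°C, analyse both fractions, and confirm that ERGIC-53 leaves the supernatant. Before denaturing, I will also expose aliquots to trypsin with and without Triton X-100, then blot for candidates. Free proteins should disappear without detergent, whereas enclosed ones should need it.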